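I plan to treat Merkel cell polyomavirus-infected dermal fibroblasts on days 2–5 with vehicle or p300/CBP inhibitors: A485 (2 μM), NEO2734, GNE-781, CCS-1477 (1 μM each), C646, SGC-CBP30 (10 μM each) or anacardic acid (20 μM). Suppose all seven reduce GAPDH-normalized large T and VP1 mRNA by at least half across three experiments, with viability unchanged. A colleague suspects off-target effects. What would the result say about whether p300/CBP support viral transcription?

Let's imagine the conclusion proves wrong despite normal viability, and ask what we missed. The obvious candidate is an unintended target. C646 is thiol-reactive, anacardic acid is promiscuous, NEO2734 also inhibits BET proteins, and SGC-CBP30 may touch them at 10 μM. We would not rest the case on those four. But A485 is a selective inhibitor of the acetyltransferase domain, while GNE-781 and CCS-1477 are selective, chemically distinct inhibitors of the bromodomain. For off-target effects to explain everything, we would need compounds aimed at two different pockets to share another target, or each to halve viral RNA by a separate accident. At these doses, that is much less likely than their known common action.

Next we look at the readout. GAPDH would have to roughly double to manufacture the decrease, which is implausible across these inhibitors and would show in raw Ct values at equal RNA input. More realistically, days 2–5 overlap viral replication, so fewer genomes could contribute to fewer transcripts. Since large T drives replication, reduced early transcription would itself cause that, amplifying the fall in VP1. This affects how directly we say p300/CBP act, while leaving their involvement intact.

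So we would read the result as strong pharmacological evidence that p300/CBP support viral gene expression, most likely through transcription, with both catalytic and bromodomain functions contributing. Your colleague's explanation is unlikely for the panel as a whole. Showing direct action at the viral promoter would take a further step, such as promoter ChIP with transcripts measured per viral genome.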